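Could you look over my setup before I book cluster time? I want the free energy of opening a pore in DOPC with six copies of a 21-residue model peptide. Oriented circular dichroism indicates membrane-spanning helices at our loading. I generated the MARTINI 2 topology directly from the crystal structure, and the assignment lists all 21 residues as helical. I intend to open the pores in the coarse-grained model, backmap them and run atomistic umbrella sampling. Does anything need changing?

Your topology can stay as it is. Copying a crystal assignment causes trouble when it puts a turn into a peptide that spans the pore as a helix. The turn removes helical dihedral restraints, allowing long-lived U shapes that survive backmapping and inflate the pore free energy. All 21 of your residues are already helical, so you have no such hinge.

Adsorb the peptides on one leaflet, pull the nucleation coordinate ξ to 0.7 over 50 ns at 30,000 kJ/mol, and hold for 5 µs. Once peptides line the defect, advance to 1 in steps of about 0.1, each lasting 500 ns. Take windows every 0.05 through 0.7 and every 0.025 thereafter, equilibrate them for 500 ns, and backmap. Sample each for about 50 ns, at 5,000 kJ/mol through 0.7 and 10,000 above. Drop the first 10 ns before weighted histogram analysis. Run three replicas and a bare membrane.

Labs have had mixed results with this preparation, so confirm that your peptides span the pore at both resolutions and that their tilts settle.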